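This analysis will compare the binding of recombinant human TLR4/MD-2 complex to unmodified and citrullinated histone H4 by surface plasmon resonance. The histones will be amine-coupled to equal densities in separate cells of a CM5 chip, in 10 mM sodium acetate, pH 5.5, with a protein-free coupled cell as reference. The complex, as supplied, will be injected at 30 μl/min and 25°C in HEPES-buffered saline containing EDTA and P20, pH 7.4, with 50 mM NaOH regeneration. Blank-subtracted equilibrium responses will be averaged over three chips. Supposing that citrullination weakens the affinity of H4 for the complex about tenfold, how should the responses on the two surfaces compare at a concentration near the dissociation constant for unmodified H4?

The SPR response is proportional to the mass bound at the surface. For simple one-site binding, the equilibrium response is Rmax × C/(C + KD), where C is the injected concentration. Citrullination barely changes the mass of H4, so equal coupling densities should give similar Rmax values.

Amine coupling can obscure some binding sites, which would distort the comparison if it affected one form much more than the other. However, coupling uses lysines and the amino terminus, whereas citrullination changes arginines. Both forms therefore offer the same attachment points and should lose broadly similar fractions of their sites.

At a concentration equal to the KD for unmodified H4, that surface will be about 50% occupied. The citrullinated surface, with a tenfold higher KD, will be 1/11 occupied, or about 9%. Its corrected response should thus be roughly 18% of the unmodified response, a difference of about 5.5-fold. For example, 100 response units on unmodified H4 would correspond to about 18 on citrullinated H4, and that is the expected signature of tenfold weaker affinity.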